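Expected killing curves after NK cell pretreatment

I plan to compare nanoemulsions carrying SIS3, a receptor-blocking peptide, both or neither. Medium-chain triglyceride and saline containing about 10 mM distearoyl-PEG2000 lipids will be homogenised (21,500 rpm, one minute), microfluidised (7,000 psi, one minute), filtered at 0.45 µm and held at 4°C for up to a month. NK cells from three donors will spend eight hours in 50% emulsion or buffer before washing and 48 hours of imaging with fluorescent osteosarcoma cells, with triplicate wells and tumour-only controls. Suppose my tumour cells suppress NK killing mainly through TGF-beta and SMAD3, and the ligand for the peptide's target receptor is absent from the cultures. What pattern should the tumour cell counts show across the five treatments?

The counts should fall into two groups. SIS3 alone and SIS3 plus peptide should give the lowest tumour counts, with similar curves. Buffer, blank emulsion and peptide alone should give higher counts, also similar to one another, though probably below the tumour-only wells.

SIS3 taken up during pretreatment inhibits SMAD3 in the NK cells, blunting the suppression by tumour TGF-beta. The gap should emerge as that suppression develops, although protection may fade after washing. The peptide has no ligand interaction to block, so it should add nothing. Compare treatments within each donor, since baseline killing will vary.

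Could a month in the refrigerator alter the emulsions enough to matter? That would require substantial merging or separation of droplets, but microfluidised droplets cream very slowly, a generous PEG-lipid coat resists coalescence, and the triglyceride is too insoluble in water for much ripening. All four emulsions also share the same base and storage, so modest drift in size should leave the two groups as predicted.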